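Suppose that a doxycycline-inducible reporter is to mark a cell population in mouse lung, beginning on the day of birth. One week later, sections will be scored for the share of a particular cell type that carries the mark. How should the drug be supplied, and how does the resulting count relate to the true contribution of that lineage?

Inject every pup with doxycycline at birth, and feed the dam doxycycline chow from then until collection. The reason follows from how the count arises.

Let C be the lineage's true share of the cell type, and let E be the fraction of the lineage that becomes labeled. Assume that background is negligible and that labeled and unlabeled members behave alike. The observed share is then E × C, so any shortfall in E makes the lineage look smaller.

Now ask what fraction of labeled cells carries a fate marker. Under the same assumption, E multiplies both numerator and denominator and cancels. That proportion can look perfectly normal when labeling is sparse. Efficiency must instead be measured as reporter-positive driver-expressing cells divided by all driver-expressing cells.

The next step comes from bench experience and cannot be derived: E is far lower with maternal chow alone than when pups are also injected. Newborns eat no chow. Milk may carry too little drug, or the dam's levels may rise too slowly, and injecting the pup helps in either case.

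This gives the procedure. Use ordinary food during pregnancy. At P0, weigh each pup and give 100 mg/kg once, intraperitoneally, through a 30-gauge or finer needle, watching for leakage. Volume in µL equals dose in mg/kg × weight in g ÷ concentration in mg/mL, so a 1.4 g pup receives 14 µL of 10 mg/mL doxycycline in sterile saline. Supply chow containing 625 mg/kg from P0 to P7, and treat that whole week as the labeling window. Undosed animals of the same genotype should show only rare labeled cells. If E is poor, check technique, drug and genotypes, then try repeat dosing.

The advantage holds for first-week lung mesenchyme in Pdgfra-rtTA;tetO-cre;Rosa-tdTomato mice. For other drivers, reporters or tissues, inject half of each of a few chow-fed litters with drug and half with vehicle. Keep the injection unless E at P7 is about equal.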